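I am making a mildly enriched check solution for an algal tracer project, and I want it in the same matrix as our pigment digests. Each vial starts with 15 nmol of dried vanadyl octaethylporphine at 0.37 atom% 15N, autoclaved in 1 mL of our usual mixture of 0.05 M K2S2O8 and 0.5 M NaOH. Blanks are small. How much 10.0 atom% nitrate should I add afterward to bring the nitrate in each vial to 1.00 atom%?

Plan on about 4.2 nmol per vial.

The critical input is the nitrate already there. Your persulfate is strongly alkaline, so expect essentially all four nitrogens in this porphyrin to become nitrate, even though you did not irradiate it. That gives 60 nmol. By mass balance, the spike is 60 × (1.00 − 0.37)/(10.0 − 1.00), or 4.2 nmol.

You may encounter the claim that such pigments barely digest without ultraviolet pretreatment. That behavior seems to depend on the formulation, most likely on inadequate hydroxide. Assuming one-tenth conversion here would lead you to add just 0.42 nmol, leaving the mixture near 0.44 atom%.

Because the evidence comes from a single laboratory, assay a spare digest and a blank by chemiluminescence before spiking the rest. If the difference is well below 60 nmol, check the base in your reagent. Otherwise, put the measured total into the formula. Your algal extracts are a separate question, and they should receive ultraviolet pretreatment until paired aliquots show that omitting it changes neither recovery nor isotope ratio.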